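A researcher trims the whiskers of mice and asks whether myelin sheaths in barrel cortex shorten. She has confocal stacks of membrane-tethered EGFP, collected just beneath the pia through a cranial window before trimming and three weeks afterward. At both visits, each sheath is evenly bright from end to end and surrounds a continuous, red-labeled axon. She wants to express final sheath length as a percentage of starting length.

A hasty confocal total would overstate shortening if part of a sheath had become too faint to see. Whether that applies follows from how the image forms.

Let the true length be L, and let D be the length of membrane whose fluorescence falls below the detection threshold. The traced length is then M = L − D. With a fully visible baseline length L₀, the measured percentage is

100 × M / L₀ = 100 × L / L₀ − 100 × D / L₀.

The last term matters after axon loss, when sheaths can become bright pieces joined by dim membrane. Qualitative evidence suggests that confocal misses such connections, which is the reason to use two-photon excitation in those experiments.

Here the axons are intact, and the superficial sheaths remain uniformly bright. There are no dim stretches to overlook, so D is effectively zero and M equals L.

Her confocal stacks are therefore suitable. She should align the visits using neighboring structures, trace each sheath from tip to tip, and calculate 100 × final length / starting length. A decrease beyond ordinary tracing error represents real shortening.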